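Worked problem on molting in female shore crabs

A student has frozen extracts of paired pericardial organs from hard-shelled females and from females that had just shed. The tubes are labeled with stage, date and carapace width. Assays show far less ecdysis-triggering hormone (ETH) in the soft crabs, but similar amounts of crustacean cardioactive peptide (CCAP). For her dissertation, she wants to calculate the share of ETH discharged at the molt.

These extracts cannot supply that figure, because nothing records which parts of the organs they contain. ETH lies mainly on the anterior and posterior bars beside the branchiocardiac veins, with almost none in the ventral trunks. In newly molted crabs the organs are nearly transparent and tear readily, and an incomplete one may yield only about a twentieth of its ETH. CCAP is present throughout, so it can look normal even when the ETH-rich parts are missing. Only a marker confined to the same regions would expose their loss.

The student should report picomoles recovered per pair and state that poorer dissection of soft crabs could explain the gap.

To go further, she needs fresh organs from immediately before and after shedding. She should inspect the bars before extraction, discard incomplete specimens, count the discards at each stage, and only then compute 1 − (after / before). Trimming the bars from some intermolt organs will show how large the artifact is, and closely timed hemolymph samples will test release directly. Whether these stores truly fall at ecdysis is still unsettled.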